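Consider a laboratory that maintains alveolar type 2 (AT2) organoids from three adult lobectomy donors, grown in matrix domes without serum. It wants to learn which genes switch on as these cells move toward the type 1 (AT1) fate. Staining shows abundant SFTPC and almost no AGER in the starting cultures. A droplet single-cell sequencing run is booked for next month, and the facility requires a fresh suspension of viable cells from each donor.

The differentiation medium should be chosen with the harvest in mind. The customary recipe removes Wnt activators and growth factors while activating YAP with a LATS inhibitor. Although markers rise strongly, adult organoids can become compact, vacuolated and hard to separate without injury, which the sequencing then records.

AGER induction does not require that removal. After about ten days of expansion, add the inhibitor to complete expansion medium, leaving CHIR99021, growth factors and the usual inhibitors in place. TRULI at 10 µM is a starting dose. Feed every two to three days for a week.

Digest in TrypLE at 37°C, pipetting and inspecting every four minutes until most cells are single. Up to thirty minutes may be needed. Quench in 10 mL of cold wash medium and spin at 400 × g for five minutes.

The suspension will contain AT2 cells alongside AGER-positive cells that are mostly transitional. Because the health advantage rests on appearance, growth and handling, count live AGER-positive singlets from spare domes before the run.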